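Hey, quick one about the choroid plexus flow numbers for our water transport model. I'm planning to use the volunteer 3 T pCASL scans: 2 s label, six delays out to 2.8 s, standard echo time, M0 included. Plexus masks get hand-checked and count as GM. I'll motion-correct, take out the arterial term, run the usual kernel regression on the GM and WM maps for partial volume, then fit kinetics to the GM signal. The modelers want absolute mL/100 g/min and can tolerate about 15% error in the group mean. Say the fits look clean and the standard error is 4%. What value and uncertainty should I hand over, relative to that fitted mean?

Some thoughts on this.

A 4% standard error tells me about scatter between volunteers, so my concern is any bias they all share. Motion and arterial signal are already handled, and hand-checking limits mask errors. Six delays out to 2.8 s should cover arrival adequately. Labeling efficiency and calibration add uncertainty, but give me no particular reason to expect a large shift.

That leaves the regression. Using only GM and WM maps assumes that CSF contributes no difference signal. But the plexus is a thin structure bathed in CSF, and it exchanges water with that fluid rapidly. Label that crosses over relaxes with a T1 of around four seconds, so it outlasts label in tissue. A long labeling period and late delays favor that signal, and a standard echo time doesn't separate it.

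With no CSF term, the regression will assign much of this signal to the plexus, then scale it up for the small tissue fraction. Some of that water really was delivered by the plexus, but a model assuming tissue relaxation will misread its persistence as extra flow. Transit time and amplitude can absorb the mismatch, so clean fits wouldn't reassure me. The modelers could also end up counting water transfer twice.

I therefore expect the fitted mean to be too high. I'm fairly confident of the direction and much less sure of the size, although tens of percent seems plausible and would exceed their tolerance.

I wouldn't hand over the fitted mean ±4%. I would rerun the existing data with CSF as a third regression component, keeping the plexus out of the CSF map, and report that refitted mean with its own standard error and calibration uncertainty. If they need a placeholder today, I'd give about 0.7 times the current mean, with a range of roughly 0.5 to 0.95 times, clearly labeled as a judgment that doesn't yet meet their 15% requirement.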